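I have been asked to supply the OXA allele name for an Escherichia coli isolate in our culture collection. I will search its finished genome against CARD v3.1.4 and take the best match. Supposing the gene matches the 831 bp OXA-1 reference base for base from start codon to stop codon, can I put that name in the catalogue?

When would a best match mislead me? Short reads often fit several nearly identical references equally well, so one gene can collect several names. In this release, the shortened entries OXA-33 and OXA-140 can lead the read counts where assembly gives OXA-4.

My query, though, is a whole gene from a finished genome. An exact match to a full-length reference covers every position separating that allele from its relatives. That leaves me no ambiguous labels to trace or merge. I will catalogue it as OXA-1 and record the database version.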